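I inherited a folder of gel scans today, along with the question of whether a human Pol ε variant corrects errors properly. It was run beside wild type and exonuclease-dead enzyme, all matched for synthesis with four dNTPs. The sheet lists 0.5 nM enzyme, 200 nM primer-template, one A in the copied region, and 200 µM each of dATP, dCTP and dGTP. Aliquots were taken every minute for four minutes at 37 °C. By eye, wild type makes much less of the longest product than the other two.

A primer can get past a base whose partner is missing when the polymerase makes an error and extends it, so read-through reports proofreading only where the exonuclease would normally remove that error. With human Pol ε, that breaks down at template C. Wild type mostly puts in A there and carries on about as often as the dead-exonuclease control. The contrast can also disappear at any base when dNTPs are down around 5–35 µM.

Does either apply to me? The stall site is A, the missing nucleotide is dTTP, and the rest are at 200 µM. Neither applies, so I can do the ordinary analysis on the scans I have.

First, I will subtract background and measure the stalled and full-length bands in each lane. The enzymes were already matched for activity, so there is nothing to adjust on that account.

Second, I will work out 100 × full-length / (full-length + stalled). Unextended primer stays out of the denominator because those molecules never faced the A.

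Third, I will make sure that product grows over time, that lots of primer is left, and that the percentage stays flat. DNA is in 400-fold excess, so second visits to stalled products should be rare. An upward drift would call for less enzyme or a shorter incubation.

Fourth, provided those checks pass, I will average the four time points and place the variant against both controls. The evidence behind these base preferences is thin and other groups' findings are mixed, so my check is that the control numbers separate as clearly as the bands seem to.

If the variant sits well above wild type and near the exonuclease-dead enzyme, I will report that it behaves as proofreading-deficient in this assay, without claiming a mutation rate in cells. I see no reason to order new templates.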